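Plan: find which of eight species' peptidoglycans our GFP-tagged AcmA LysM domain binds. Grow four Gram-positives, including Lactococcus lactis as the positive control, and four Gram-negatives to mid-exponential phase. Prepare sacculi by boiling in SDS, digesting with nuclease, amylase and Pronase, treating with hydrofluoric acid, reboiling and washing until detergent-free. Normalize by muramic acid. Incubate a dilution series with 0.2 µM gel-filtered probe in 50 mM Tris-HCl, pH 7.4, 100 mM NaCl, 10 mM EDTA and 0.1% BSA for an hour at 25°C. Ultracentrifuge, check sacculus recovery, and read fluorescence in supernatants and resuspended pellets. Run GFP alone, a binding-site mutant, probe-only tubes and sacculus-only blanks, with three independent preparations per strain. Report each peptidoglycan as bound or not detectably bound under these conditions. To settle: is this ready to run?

A negative result here is meaningful only if purification leaves the ligand intact, so the harsh treatments deserve attention first. LysM recognizes the N-acetylglucosamine-containing glycan backbone. Hydrofluoric acid, used cold as is standard, cleaves the phosphodiester links holding secondary wall polymers while largely sparing that backbone. Some labile O-acetyl groups may be lost during preparation, but the question concerns purified peptidoglycan, and no claim is being made about intact cells. Amylase does not attack its β-linked sugars, and Pronase removes attached proteins. Serious digestion by contaminating enzymes would show up as poor recovery.

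Carryover could instead damage the probe. Residual Pronase could separate GFP from LysM, and SDS could unfold the domain. Reboiling after digestion and washing until detergent-free address both, while the identically treated Lactococcus sacculi would reveal a general failure.

The buffer also has possible side effects. EDTA strips divalent cations, but neither LysM binding nor GFP fluorescence needs them. A basic domain could stick electrostatically to negatively charged sacculi, although 100 mM salt moderates this and the binding-site mutant helps distinguish it from recognition. BSA limits loss of dilute probe to tube walls and is unlikely to mask the glycan. At pH 7.4 GFP is bright, and any departure from the domain's binding optimum is covered by the positive control and the conditional wording.

Finally, centrifugation could pellet aggregated probe or leave thin Gram-negative sacculi suspended. Gel filtration and probe-only tubes address the former, while ultracentrifugation with a recovery check addresses the latter. Pellets scatter light, but sacculus blanks measure their background and supernatant depletion provides a second reading. Equal muramic acid does not guarantee equal accessible sites, which would matter more for ranking affinities than for detecting binding across a dilution series.

None of these risks seems likely to overturn a call of bound or not detectably bound under these conditions. With fairly high confidence, the experiment should go ahead as planned.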